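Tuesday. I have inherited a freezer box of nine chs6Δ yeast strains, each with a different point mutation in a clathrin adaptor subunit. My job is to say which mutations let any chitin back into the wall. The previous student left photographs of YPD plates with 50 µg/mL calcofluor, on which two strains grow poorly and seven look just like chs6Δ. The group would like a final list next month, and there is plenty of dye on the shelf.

I can't call those seven negative yet. Point mutations may restore only a little chitin, and YPD can hide that. Doubling the dye is tempting, but at 100 µg/mL a trafficking mutant can suffer with no extra chitin, so I wouldn't know what new hits meant.

I'll keep 50 µg/mL and switch to synthetic complete agar, where cells reportedly make more chitin. Before the dye goes in, each 900 mL of sterilized, cooled medium needs 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, or the dye will precipitate.

Support for this comes from just one background, so I need a pilot. I want the lowest dose that separates the weak suppressor chs6Δ apl6Δ from chs6Δ while leaving chs6Δ apl1Δ, my nonspecific control, unharmed.

Then I'll spot tenfold dilutions with and without dye, including wild type and chs6Δ apl2Δ, and read them after two and three days at 30°C. Repeatable inhibition on synthetic medium alone still makes a candidate. I'll measure chitin in all candidates and doubtful negatives before anything goes on the final list.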